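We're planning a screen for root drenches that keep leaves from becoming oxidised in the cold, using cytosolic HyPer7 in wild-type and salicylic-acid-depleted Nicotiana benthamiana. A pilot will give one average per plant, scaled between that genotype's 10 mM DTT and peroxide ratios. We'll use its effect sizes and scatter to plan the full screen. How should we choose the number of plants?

Counting cells as replicates would be the obvious concern, but you already average by plant. My concern is that your effect sizes rest on group-specific references. When a reference shifts with the biology, it produces a bias that replication can't remove. The drug CHIR99021, for instance, can lower its target protein for unknown reasons, inflating any measurement divided by that protein.

An elevated DTT floor would similarly lower your depleted plants' scores and stretch their scatter. You could size the whole screen around a false genotype difference.

DTT can oxidise HyPer7 in these plants, probably by inducing peroxide production, so settle the floor first. Add DTT and mock infiltrations to the pilot for every genotype and condition, read at three minutes. Wherever DTT gives no decrease, substitute cytosolic ascorbate peroxidase, without DTT and verified against an enzyme-free control. If that fails and maxima are similar, adopt a declared wild-type-referenced scale. Then calculate plant numbers from the between-plant variation on that scale.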